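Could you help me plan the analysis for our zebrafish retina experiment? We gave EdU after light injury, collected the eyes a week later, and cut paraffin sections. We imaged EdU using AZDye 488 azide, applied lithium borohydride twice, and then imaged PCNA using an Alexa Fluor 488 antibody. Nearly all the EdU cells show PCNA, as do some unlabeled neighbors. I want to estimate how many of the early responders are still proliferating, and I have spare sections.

Images like these arise when clicked AZDye 488 survives the borohydride that would erase a similar antibody dye. Even after two treatments, your second image probably shows EdU plus PCNA. The positive neighbors show only that the antibody works.

Set the current overlap aside. Click a spare section, detect PCNA with Alexa Fluor 647, and count from that, putting nothing else in green after the click. Also photograph a clicked section after bleaching, without antibody, at your green PCNA settings. That checks persistence in fish, since the existing evidence is qualitative and from mouse paraffin sections.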